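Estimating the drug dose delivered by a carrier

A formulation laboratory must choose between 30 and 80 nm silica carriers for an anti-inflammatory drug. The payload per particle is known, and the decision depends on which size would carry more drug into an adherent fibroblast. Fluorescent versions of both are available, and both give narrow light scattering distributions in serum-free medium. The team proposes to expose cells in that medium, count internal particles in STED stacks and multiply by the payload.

The dose estimate requires countable images, so the exposure medium should contain serum. Without it, silica that is well dispersed in a cuvette can agglomerate into micrometre-sized patches on cells. These patches saturate the detector and offer no intensity valleys for segmentation, leaving no valid count to multiply.

Dilute each carrier freshly into medium with 10% serum, at about 9 × 10¹⁰ particles/mL. Incubate for five hours, wash twice and fix. Judge dispersion on a pilot coverslip, lowering the dose if large patches appear. This check matters because experience with one epithelial line may not transfer to fibroblasts or drug-loaded surfaces.

Next, deconvolve whole-cell stacks, apply Otsu thresholding and watershed splitting, and count fully internal objects. An object of width w may contain several particles of diameter d, so calculate chain, sheet and sphere estimates as w/d, 0.91(w/d)² and 0.74(w/d)³. Multiply each per-cell total by the payload to obtain a rough dose range, which can span tenfold or more for the smaller carrier. Overlapping ranges leave the choice unresolved, and any ranking applies only to delivery with serum.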